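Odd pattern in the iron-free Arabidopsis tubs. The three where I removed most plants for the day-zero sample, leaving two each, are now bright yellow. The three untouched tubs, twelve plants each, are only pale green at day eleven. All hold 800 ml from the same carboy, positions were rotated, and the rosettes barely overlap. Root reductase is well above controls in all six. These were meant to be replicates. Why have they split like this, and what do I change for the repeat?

Most likely, the crowded plants are greener because each has one sixth as much manganese and zinc available. Iron starvation induces the transporter IRT1, which also imports these metals, and their accumulation appears to worsen yellowing. Both sets lack iron, hence the high reductase.

Twelve root systems may also release more residual iron through acidification and coumarins, or crowding may have slowed growth and so reduced iron demand.

Before discarding anything, measure leaf manganese, zinc and iron. Less manganese and zinc in greener plants, with similar iron, would support the first explanation. For the others, compare pH, plant weights and the solutions' blue fluorescence under 365 nm UV.

For the repeat:

- Keep plants per volume constant, including controls, using separate tubs for harvests. Two per 800 ml evidently works.
- Omit only iron, keeping manganese and zinc at full strength.
- Rinse roots thoroughly at transfer.
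- Buffer with 1 to 2 mM MES at pH 5.8, and renew all solutions every two or three days.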